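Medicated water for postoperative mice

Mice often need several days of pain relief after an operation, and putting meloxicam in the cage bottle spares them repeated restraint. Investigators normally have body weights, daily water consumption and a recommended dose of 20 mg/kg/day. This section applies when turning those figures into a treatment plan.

The usual first move is to match concentration to daily intake, but this cannot ensure continuous cover.

1. Calculate the fraction remaining as 0.5^(hours ÷ half-life), because mice drink little in daylight. At 2.3 hours, meloxicam's half-life leaves about 3% after twelve hours, so expect daytime levels below the estimated therapeutic range.
2. Do not strengthen the solution. Five days at this dose can already damage the gut and cause serious illness, especially in females.
3. Agree on another drug or route with your veterinarian. Carprofen holds steadier levels in water, but confirm its efficacy for your procedure.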